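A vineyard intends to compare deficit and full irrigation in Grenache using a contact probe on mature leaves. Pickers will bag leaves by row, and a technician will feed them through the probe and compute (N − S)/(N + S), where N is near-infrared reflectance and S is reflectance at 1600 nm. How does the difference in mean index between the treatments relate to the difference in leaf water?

The probe collects light from whichever face is presented to it. The index rises when S falls or N rises, whether or not the leaf holds more water. In durum wheat flag leaves, simply turning to the lower face reduces S and gives a wetter reading.

Let U be a treatment's mean upper-face index, g the lower-minus-upper gap and p the proportion of lower-face scans. The observed mean is U + pg. Comparing treatments 1 and 2 gives

observed difference = (U₁ − U₂) + (p₁g₁ − p₂g₂).

The last term depends on handling, and more leaves will not remove a consistent handling bias. Scanning only upper faces sets both proportions to zero and eliminates it.

For grapevine, the sign and size of g need measuring. Scan both faces of about 20 leaves per treatment and compare the paired gap with U₁ − U₂. If it is a meaningful fraction, mixing is unacceptable. Repeat this for equivalent water thickness fitted with PROSPECT 5, the fallback for mixed scans in durum, before trusting it here.

The technician should scan every leaf on its upper face and log that face.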